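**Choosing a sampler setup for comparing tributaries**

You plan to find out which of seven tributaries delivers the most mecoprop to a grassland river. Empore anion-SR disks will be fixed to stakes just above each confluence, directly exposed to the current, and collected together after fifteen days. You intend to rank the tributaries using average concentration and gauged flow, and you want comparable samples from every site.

**Fit a 0.2 µm polyethersulphone membrane over each conditioned disk.** Without one, a disk can become less robust after about a week in river water. Its extract may be perfectly usable, but processing gets difficult. Bare disks can also move towards equilibrium sooner and vary more, which could blur your ranking. The membrane captures almost no mecoprop and causes no noticeable lag.

**Shorten the deployment.** Covered samplers last about two weeks, but mecoprop limits the averaging period. At around 17 °C and 0.5 m/s, it can reach half its equilibrium level in some six days, and uptake is nearly linear for about ten. Collect after a week and calculate concentration as mass divided by (sampling rate × days), using a rate appropriate to covered disks and your conditions.

**If you need the quicker uptake of bare disks, test them first.**

1. Condition enough disks from the same lot for a few bare and a few covered ones on each of three dates.
2. Place them next to each other in your tributary water at its usual flow. Do not exempt slow reaches.
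3. Collect sets on days 4, 7 and 14. Inspect, dry and elute them, recording any loss of strength.

When damage is confined to bare disks, add covers or collect earlier. Start any bare-disk work with one to four days of presence-or-absence screening, a period yet to be confirmed in streams. When both types are damaged, reduce the exposure and investigate conditioning and the disk lot. When neither is, you can use bare disks within their linear uptake period.

**Will covering definitely keep the disks sound?** There is no guarantee. The weakening is unexplained, the evidence for it is anecdotal, and whether it occurs outside the laboratory is an open question. Covers are cheap, however, and are worth using for the uptake reasons alone. Deploy covered disks at all seven confluences for the same seven days.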